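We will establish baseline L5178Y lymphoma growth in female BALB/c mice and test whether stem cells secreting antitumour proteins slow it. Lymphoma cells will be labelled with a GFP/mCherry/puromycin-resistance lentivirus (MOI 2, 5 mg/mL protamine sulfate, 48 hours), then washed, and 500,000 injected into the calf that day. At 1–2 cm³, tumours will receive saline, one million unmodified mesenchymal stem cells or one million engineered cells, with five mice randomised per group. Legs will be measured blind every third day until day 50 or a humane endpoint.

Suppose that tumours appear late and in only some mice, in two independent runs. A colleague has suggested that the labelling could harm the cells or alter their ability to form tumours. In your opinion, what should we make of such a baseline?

Let's put our injected cells beside the ordinary L5178Y cells whose growth we think we are measuring. Ours differ in carrying a vector, expressing foreign proteins and having just spent two days in protamine. Integration at MOI 2 is scattered across a mixed population, and fluorescent proteins usually cost little growth, so those alone would hardly cripple the inoculum.

The protamine is another matter. Transduction normally uses about 5–10 micrograms per mL, and we have 5 milligrams, 500 to 1,000 times more. Protamine is a polycation that damages membranes, and 48 hours at that concentration should kill or injure much of the culture. Washing won't reverse this, and we inject without recovery. Our 500,000 cells could contain only a small fraction able to divide, which would give late, patchy tumours. Repeating the recipe repeats the injury.

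We should also consider rejection. L5178Y comes from DBA/2 mice, which share H-2d with BALB/c but differ at minor antigens, and GFP adds another target. The line can grow in BALB/c, so this needn't prevent take, but it could finish off a depleted inoculum.

Does all this cancel because every group gets the same cells? Randomising established tumours keeps the comparison fair, but only among selected survivors. We would have fewer mice, less time before day 50, and possibly an immune response that stem cells could suppress, which saline would not mimic.

So our colleague is probably right, with protamine the likeliest cause, and we shouldn't accept this as the line's baseline. Let's check whether the mg is a typo. If it is real, we relabel at 5–10 µg/mL, let the cells recover and inject by viable count, comparing untreated, protamine-only and labelled cells. If micrograms were actually used and the cells were healthy, rejection becomes the leading explanation, which we can test in DBA/2 hosts.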